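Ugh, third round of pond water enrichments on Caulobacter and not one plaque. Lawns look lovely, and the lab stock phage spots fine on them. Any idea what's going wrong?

My best bet is that your samples hold too few phages for your strain. The stock phage shows that your lawns work, but it doesn't test the enrichment. I'd consider these causes in order:

1. The sample is too small or from the wrong place. Try 100 to 500 mL from several sites, including surface film, plant scrapings and sewage effluent.
2. Pond bacteria are taking over. Filter at 0.45 µm, add concentrated PYE to about half strength and 1/50 volume of growing host, and shake gently at 28 to 30 °C for one to two days.
3. Cleanup is removing the phages. Many Caulobacter phages are large, with long tails, so use 0.45 µm PES rather than 0.2 µm, and skip chloroform and vortexing.
4. Plaques are too small to see. Use 0.3% top agar and check again at 48 hours.

Next round, spike a separate portion of raw pond water with about 100 PFU of stock phage, handling it last. If it amplifies, change your sampling. If it doesn't, compare spun supernatant with filtrate to separate failed growth from filter loss.

Should new sites also come up empty, add other hosts, ideally Caulobacter isolated from that pond.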